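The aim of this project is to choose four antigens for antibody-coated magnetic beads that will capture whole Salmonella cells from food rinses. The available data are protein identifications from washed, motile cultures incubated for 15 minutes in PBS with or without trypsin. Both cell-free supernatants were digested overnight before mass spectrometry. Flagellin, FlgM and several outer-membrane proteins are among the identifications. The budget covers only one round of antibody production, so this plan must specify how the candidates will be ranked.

The obvious ranking would put first whatever appears with trypsin and never without it. We will not use that alone, because it can favour soluble exported proteins, which give a bead no hold on a cell. FlgM can be missing from a fully digested control because protease treatment itself changes what is released or recovered.

We will first classify all identifications as surface-anchored, secreted or cytoplasmic, using established localisation. Secreted proteins found only after trypsin will be recorded as showing protease-dependent recovery and left off the shortlist, however clean their contrast.

Next, we will assess lysis in each strain and treatment from ribosomal proteins and elongation factor Tu, and flag candidates that track them. The remaining anchored proteins will be ranked by consistent recovery across independent cultures. Regions lacking peptides will not be rejected as buried, since exposed folds may resist cleavage.

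Evidence on how widely secreted proteins behave this way is limited. Any candidate of uncertain class will therefore need independent evidence of attachment to intact cells before we order an antibody.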